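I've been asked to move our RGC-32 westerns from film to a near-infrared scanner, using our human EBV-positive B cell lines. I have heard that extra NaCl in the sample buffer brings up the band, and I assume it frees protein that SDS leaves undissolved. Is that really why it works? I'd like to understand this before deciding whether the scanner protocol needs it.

I should separate the effect from my explanation of it. With 300 mM NaCl in the buffer, latency I cells that otherwise look negative show a faint RGC-32 band, and latency III cells show a stronger band than before. I can plan on that.

Better solubilization is the likeliest reason, but the salt might instead help the sample load, tighten the band or improve transfer. A brighter band wouldn't tell me which.

For my decision, it doesn't matter. All of those steps come before the membrane reaches an imager, so replacing film gives me no reason to leave the salt out. Without it, I could get a very clean scan of an empty lane and call a low expresser negative.

I'll load equal cell equivalents, read the loading control in the second channel and keep both channels below saturation. I expect latency I signals to stay weak, and I won't describe the extraction as complete. The scanner protocol will specify lysing every pellet in 50 mM Tris-HCl pH 6.8, 4% SDS, 10% glycerol, 1 mM EDTA, 0.01% bromophenol blue, 5% β-mercaptoethanol and 300 mM NaCl.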